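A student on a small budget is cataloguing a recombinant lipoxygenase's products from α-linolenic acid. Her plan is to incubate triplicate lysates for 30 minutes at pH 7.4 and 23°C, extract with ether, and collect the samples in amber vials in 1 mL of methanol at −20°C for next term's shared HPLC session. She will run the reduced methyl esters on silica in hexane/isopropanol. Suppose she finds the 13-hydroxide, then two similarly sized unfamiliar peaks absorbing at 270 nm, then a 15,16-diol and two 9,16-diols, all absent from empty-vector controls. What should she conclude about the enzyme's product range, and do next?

Absence from the empty-vector controls shows that the peaks depend on the enzyme, but not that it made each one, since those controls contain no primary products to decay. The 13-hydroxide is the expected result of reducing a 13-hydroperoxide. The 9,16-diols could come from double oxygenation, but that would not readily explain the 15,16-diol. Together, the three suggest hydrolysis of an unstable allylic 15,16-epoxide.

The unfamiliar pair needs more care because methanol is a nucleophile as well as a storage solvent. It could open surviving epoxide at C9 from either face, giving similar amounts of two 9-methoxy-16-hydroxy epimers. These would retain a conjugated triene, absorb near 270 nm and elute on silica between the monohydroxide and the diols, just as observed. Little free epoxide should survive 30 minutes in water, but lysate protein or lipid might shelter some, and traces of acid could promote substitution of the allylic diols over months. Solvent adducts are therefore a good fit, though unproven.

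Photoisomerisation is unlikely in cold amber vials. Peroxides in the ether would tend to give a scatter of products rather than a matched pair. Ketodienes from hydroperoxide decay remain possible, but would show one broad band where a triene shows a peak with two shoulders.

She should provisionally record 13-lipoxygenase activity with probable epoxide formation, leaving the pair out of the enzyme's product list. Just before the next HPLC slot, she should split one fresh extract, keeping half in acetonitrile and putting half in methanol, and run both beside the stored material. Reduction with triphenylphosphine and methylation without methanol will keep that comparison clean. If the pair appears only after methanol exposure or storage, it is a handling product, and only if it persists in the fresh, methanol-free half does it merit paying for structural work.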